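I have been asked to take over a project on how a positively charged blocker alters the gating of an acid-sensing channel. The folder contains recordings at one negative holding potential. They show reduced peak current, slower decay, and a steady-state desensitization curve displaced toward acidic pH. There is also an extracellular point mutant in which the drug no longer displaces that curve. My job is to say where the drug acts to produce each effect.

The natural first move is to put block in the pore and all the gating effects at the mutated residue. But a mutation can erase a drug effect by disturbing desensitization while leaving binding intact. I will look at the mutant's drug-free midpoint first, and distrust that assignment if it has moved far.

I also cannot treat the gating effects as a package. On ASIC3, amiloride's steady-state shift almost disappears at positive voltage, where block weakens, yet its slowing of decay survives.

So I need wild-type curves with and without drug at −70 and +50 mV, with calcium and pipette solution matched. I will apply drug only during conditioning, sample every 0.05–0.1 pH units near the midpoint, fit with free slopes, and compare control-minus-drug midpoints. Block, decay time and the activation response each get their own voltage comparison.

A shift that fades along with block would suggest a pore contribution, while an unchanged effect would suggest a site outside the field. Neither proves a site, and my drug may behave differently from amiloride.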